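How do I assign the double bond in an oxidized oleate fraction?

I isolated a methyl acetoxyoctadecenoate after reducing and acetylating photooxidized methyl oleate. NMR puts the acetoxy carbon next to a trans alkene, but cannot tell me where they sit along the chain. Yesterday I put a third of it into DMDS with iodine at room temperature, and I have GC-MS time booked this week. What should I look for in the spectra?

Give the reaction four days, then look first for two mono(methylthio) alkenes of mass 342. Allylic acetates hardly react in one day, and when they do react, they mainly replace acetate with SMe. Searching for the textbook adduct at 448 would therefore miss your main products. Further addition is limited too, so expect around 60% thioethers and about 25% tris(methylthio) material.

1. For each candidate, mark the three carbons comprising the acetoxy carbon and the alkene. Call the masses of the groups on either side R and R′. For a C8–C10 unit, they are 143 and 113.

2. Extract m/z 86 + R and 86 + R′, which would be 229 and 199. Each comes from one thioether breaking beside its sulfur-bearing carbon.

3. Read spectra from the front to the tail of every peak, and report overlapping isomers as mixtures. A small earlier peak with a matching spectrum is probably cis material.

4. Assign the tris compounds, mass 436, from 60 + R and 60 + R′, here 203 and 173. Stereoisomers may give several peaks.

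5. Confirm the thioethers by NMR in CDCl3. Look for alkene protons near 5.17 and 5.40 ppm coupled at 15 Hz, CH–S near 2.99, and SMe near 1.97.

6. Hydrogenate an untreated portion over Adams' catalyst before any hydrolysis. Acetylate and methylate as needed, then locate the oxygen from its alpha-cleavage ions. In this example, oxygen at C8 means a 9,10 double bond, whereas oxygen at C10 means 8,9. You need this step because either compound gives both thioethers.

If you try the free alcohol instead, one day gives mainly the normal bis(methylthio) adduct. It does not survive acetonitrile/HCl hydrolysis, after which thioethers dominate again.

Treat the yields as guides, since they rest on very few trans compounds. Recheck them with timed aliquots if you alter the temperature, duration or iodine loading.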